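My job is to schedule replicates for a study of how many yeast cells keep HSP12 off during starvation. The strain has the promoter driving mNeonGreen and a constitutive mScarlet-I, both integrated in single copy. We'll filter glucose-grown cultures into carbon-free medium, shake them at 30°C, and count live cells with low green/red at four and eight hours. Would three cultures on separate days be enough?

Most people would worry about variable plasmid copy number, but integration disposes of that.

What bothers me is that the stress reaches the place where the signal is generated. If it hampers that step, the process under study reads low, however often I repeat it. I remember that forcing fat droplets into lysosomes can weaken the acidity their reporter depends on, so delivery is probably undercounted just when it's induced.

For us, starvation is the intervention and green fluorescence the vulnerable step. I could count dim cells as nonresponders and get the same inflated fraction on all three days.

Removing glucose strongly acidifies only some yeast cells. The usual pKa listings make our proteins look alike, but the values reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. That's probably why green fades while red persists, and it lets the ratio split even if HSP12 behaves uniformly.

So strain building goes on the calendar first. I'll make mScarlet-I the HSP12 reporter, revalidate it with heat shock, and divide red height by forward-scatter height in unbudded singlets. A separate constitutive red strain should stay unimodal by that measure at both times. Then I'll run three cultures and let their spread in red/scatter set the final replicate number.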